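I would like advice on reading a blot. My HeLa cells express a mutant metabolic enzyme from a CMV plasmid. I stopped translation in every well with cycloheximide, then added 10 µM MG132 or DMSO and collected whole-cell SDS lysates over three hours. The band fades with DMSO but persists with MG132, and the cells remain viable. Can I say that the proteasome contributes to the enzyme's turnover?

Yes, your result supports that. MG132 can mislead when cells keep making protein during long, high-dose exposure, because even a CMV-driven transcript can fall and pull the band down with it. You stopped translation in both arms before adding the inhibitor, so differences in mRNA cannot feed into these bands. You are following protein that already existed.

Go ahead as usual. Normalize each band to loading and to time zero, then compare decay across independent replicates. Confirm with epoxomicin, since MG132 also inhibits some other proteases.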